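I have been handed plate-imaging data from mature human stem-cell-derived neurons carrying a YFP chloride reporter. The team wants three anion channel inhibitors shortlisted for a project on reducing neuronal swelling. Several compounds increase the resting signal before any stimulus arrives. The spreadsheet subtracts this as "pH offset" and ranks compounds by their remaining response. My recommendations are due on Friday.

My ranking hinges on that subtraction. If an inhibitor depolarizes these cells, chloride can enter by unblocked pathways, and I could end up recommending something that worsens swelling.

I'll retest each compound alone in normal medium and in about 8 mM chloride, using gluconate as the replacement. An offset that disappears points to actual loading, whereas one that remains suggests acidity or optical interference. A pH dye will catch effects of the swap itself. I also need current-clamp recordings to see which compounds depolarize. Any real loading goes back into the spreadsheet and counts against that candidate.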